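Mutating an ion channel is meant to reveal where a drug acts. In the acid sensor ASIC3, some external mutations stop amiloride from shifting the pH at which the channel desensitizes. However, they also alter desensitization without the drug, so they may have spoiled the response while leaving binding intact.

In a bacterial RNA switch, swapping bases across a hairpin is meant to prevent a rival fold and keep a gene off. A few swaps too many can weaken the hairpin's own ability to stop transcription, leaving the gene on. Nobody knows why.

The common pattern is that a targeted edit harms something it was supposed to spare.

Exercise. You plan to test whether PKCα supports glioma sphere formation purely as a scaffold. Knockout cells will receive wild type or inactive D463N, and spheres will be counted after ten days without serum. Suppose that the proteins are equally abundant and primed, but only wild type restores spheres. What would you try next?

Solution. The edit here targets catalysis. Scaffolding, like channel gating or the hairpin's stopping power, is merely assumed to survive. If it doesn't, you could abandon a correct hypothesis. Making fewer changes helps with the RNA, but D463N already looks minimal, so you need a different replacement.

Try D463H. Though primed, D463N binds ATP over 1,000-fold more weakly than wild type and can lose non-catalytic behaviour. Equally inactive D463H loses about 100-fold and can act like wild type. Laboratories report mixed outcomes, so verify this by titrating ATP and following degradation after 0, 4 and 24 hours of 500 nM PMA. Then repeat the sphere assay with both. Rescue by D463H would make catalysis dispensable here, but this allele can overshoot, so check at endogenous expression whether it exceeds wild type.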